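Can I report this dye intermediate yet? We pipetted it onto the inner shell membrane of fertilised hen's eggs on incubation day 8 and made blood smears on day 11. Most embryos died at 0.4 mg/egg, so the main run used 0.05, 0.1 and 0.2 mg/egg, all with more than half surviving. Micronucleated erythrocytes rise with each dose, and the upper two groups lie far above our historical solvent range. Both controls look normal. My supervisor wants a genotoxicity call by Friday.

A hasty verdict of "too toxic to interpret" would throw away a usable positive. Embryo deaths below 1 mg/egg are a concern when micronuclei stay flat, because the embryos may die before an effective dose is reached. That combination calls for a retest with one application on day 9. Your counts rise with dose, so you evidently got enough compound in, and the ordinary analysis applies.

Score 1,000 erythrocytes in each of six viable eggs per group. Convert every count x to √x + √(x+1), then average. Using historical values on that scale, check that the solvent mean is no more than two standard deviations above its historical mean, and that the positive control is no more than two below its own.

Next, look for treated means above the historical solvent mean plus four standard deviations, or a significant one-sided umbrella Williams test (P < 0.05). If either criterion is met, your dose-dependent increase beyond the historical range is a positive. Report it without a retest. Many genotoxins are detected at such small doses on day 8.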